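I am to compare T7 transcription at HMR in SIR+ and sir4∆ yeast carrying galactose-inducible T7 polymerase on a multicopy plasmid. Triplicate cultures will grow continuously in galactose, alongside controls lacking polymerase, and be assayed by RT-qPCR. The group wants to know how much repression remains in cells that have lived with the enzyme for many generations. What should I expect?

Background transcription from derepressed HMR is the obvious worry, but the controls without polymerase will measure it. What catches my eye is one harvest long after induction, the arrangement that loses strong hits from stem cell screens as differentiating cells get outgrown.

Such a harvest misleads when it is taken to represent an earlier state that has since decayed. That could easily happen with this locus, where repression of T7 polymerase is about 200-fold at two hours and then leaks away. Anyone after the initial barrier needs raffinose cultures and an early galactose time course.

But I have been asked what remains after many generations. Escape is part of the quantity we want, and continuous induction is the right way to observe it. I expect roughly 2.5-fold repression. I will grow the cultures in galactose as planned, divide the normalised sir4∆ signal by the SIR+ signal, and report the result as repression under continuous induction.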